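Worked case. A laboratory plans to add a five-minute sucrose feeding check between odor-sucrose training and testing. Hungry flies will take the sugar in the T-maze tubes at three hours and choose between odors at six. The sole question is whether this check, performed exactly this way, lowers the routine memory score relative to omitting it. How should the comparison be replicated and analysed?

A reward is being repeated in one particular setting, and a result obtained in one setting may not hold elsewhere. Indeed, for unknown reasons, sucrose weakens fly memory in housing-type agar vials without added odor, even after vial training, but spares it in the maze. Anyone asking whether the memory can be weakened would need the vials.

That dependence misleads only when the conclusion reaches beyond the conditions tested. This laboratory asks about its own maze routine and nothing more. If the maze spares the memory, that is the correct answer to its question.

Proceed in the maze, running groups with and without the check in parallel. Collect at least ten replicates each, averaging two reciprocally trained sets per replicate. Report the difference in performance index with its confidence interval, as the effect of sucrose given in maze tubes.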